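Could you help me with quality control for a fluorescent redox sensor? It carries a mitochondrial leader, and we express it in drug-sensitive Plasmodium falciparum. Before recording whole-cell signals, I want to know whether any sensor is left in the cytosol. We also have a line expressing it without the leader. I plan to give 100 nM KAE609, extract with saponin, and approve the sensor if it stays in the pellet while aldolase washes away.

Make the approval depend on 1 µM KAE609 and on complete release of your leaderless sensor. At 100 nM, unimported sensor might stay behind even though aldolase leaves, making poor targeting look clean.

Synchronize both lines to 30–34 h in normal-sodium medium, and verify that your saponin frees aldolase from treated cells while sparing vehicle controls. Incubate matched aliquots with 0, 100 nM and 1 µM drug for 2 h. Without removing it, bring saponin to 0.05%, then rinse twice with PBS. Should aldolase persist, examine parasite age and the detergent before increasing the drug.

Blot equal parasite equivalents, normalize the sensor to the membrane protein EXP2, and divide each treated value by its vehicle value. You want nearly zero for the leaderless sensor and nearly one for the targeted version.

Also image unfixed, extracted cells on poly-lysine within about 15 minutes, alongside a soluble mitochondrial marker. Mitochondrial fluorescence can survive 1 µM, while diffuse fluorescence should vanish. This dose has not been established for sensors, which is why your leaderless control matters.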